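Bright marker staining might suggest that a lung organoid protocol is ideal for harvesting gas-exchanging cells. Yet the forceful recipe, which removes growth signals and blocks LATS kinases, can produce unhealthy clumps that resist separation into live cells. Nobody knows why. Blocking the kinases in complete medium gives a mixed but workable population.

A similar surprise awaits anyone multiplying a yeast gene by nicking the DNA on either side of its repeats. The two strongest nicks can add fewer copies than a strong nick with a modest partner, perhaps because breaking both ends together hinders repair.

These cases share no known mechanism. They show that intensity of treatment is a poor guide to useful yield.

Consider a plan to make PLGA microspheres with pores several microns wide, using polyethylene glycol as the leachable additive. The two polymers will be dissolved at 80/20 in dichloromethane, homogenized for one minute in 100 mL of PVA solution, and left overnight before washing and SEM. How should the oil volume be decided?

The choice invites us to maximize one thing, the rate of solidification, although the process may do best at an intermediate rate. Rapid solvent extraction corresponds to the harsh medium and the two strong nicks, and pore size to live cells and added copies. We should suspect that very little oil will give fine pores, making the additive look useless.

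The nearest guide is 80/20 PLGA/PVP, whose pores are submicron at 1% oil to water, micron-scale at 2–2.5%, and small or absent from 3%. Keeping beneath solvent saturation, roughly 1–1.5%, misses that window. Quick hardening probably traps tiny domains, while slow hardening lets the additive escape. Polyethylene glycol may peak elsewhere, if at all, so test 1, 1.5, 2, 2.5 and 3 mL under identical mixing, and choose by the pore sizes measured on several washed spheres per batch.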